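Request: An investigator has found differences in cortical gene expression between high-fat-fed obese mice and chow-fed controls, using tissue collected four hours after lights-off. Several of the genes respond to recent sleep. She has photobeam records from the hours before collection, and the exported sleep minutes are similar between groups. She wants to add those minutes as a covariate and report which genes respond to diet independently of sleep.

Diagnosis: This covariate cannot support that conclusion. Obese mice tend to sleep more, particularly in darkness, yet scoring beam-free intervals as sleep can flatten the difference. Adjustment would then leave sleep-driven expression attributed to diet. Re-exporting at 20, 30, 40 or 50 seconds will not solve this, and no correction factor is available.

Remedy: Drop the exported minutes. Summarize each mouse's counts by phase and two-hour bin, and call any model using them activity-adjusted. Say explicitly that sleep remains a possible explanation, since diet can change sleep without changing movement to match.

To pursue the original claim, collect tissue from a new cohort with EEG/EMG recorded up to collection, confirm normal weight gain, and use that measured sleep in the model.

The evidence for this failure is confined to male C57BL/6J mice. Check your own system by logging beams simultaneously and computing beam sleep minus EEG sleep per mouse and phase. The obese mean minus the lean mean must be small compared with the expected sleep difference.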